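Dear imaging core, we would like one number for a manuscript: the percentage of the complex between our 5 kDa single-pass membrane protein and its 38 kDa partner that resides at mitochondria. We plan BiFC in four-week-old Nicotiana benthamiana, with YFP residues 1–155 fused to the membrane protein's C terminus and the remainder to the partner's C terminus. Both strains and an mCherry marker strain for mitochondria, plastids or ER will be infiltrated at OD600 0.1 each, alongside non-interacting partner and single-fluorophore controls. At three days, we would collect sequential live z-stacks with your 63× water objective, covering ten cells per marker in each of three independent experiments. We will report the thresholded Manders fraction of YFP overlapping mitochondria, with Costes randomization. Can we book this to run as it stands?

We can start with whether the imaging would measure overlap reliably. Sequential acquisition and single-fluorophore controls address bleed-through, the water objective suits live leaves, and the plastid and ER markers help identify other compartments. Mitochondria move, but switching channels by line handles that. Thresholded Manders is a reasonable measure of the share of YFP signal on mitochondria, although Costes randomization tells us only that the overlap exceeds chance.

Next we ask whether that YFP represents the native complex. The non-interacting control addresses spontaneous assembly, and the low inoculum limits overexpression. Neither tells us whether the tagged protein goes to the right membrane. A 5 kDa protein has about 45 residues, roughly 20 of them in the membrane, so its targeting information must lie close to its ends. We are adding about 17 kDa to one of them. If it is tail-anchored, that extension turns its terminal anchor into an internal segment and could redirect it. If its C terminus faces away from the partner's tag in some membrane, complexes there would stay dark. We have not established either problem, but both could produce clean, reproducible images with the wrong percentage, and none of the planned controls would reveal them.

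BiFC is also effectively irreversible. At three days we see where trapped complexes have accumulated, which may differ from the distribution of a reversible interaction. More cells would not remove that bias.

So I am fairly confident we should not book the full series as it stands. We should book a short pilot comparing N-terminal and C-terminal fusions of the small protein, each as intact YFP and in the BiFC pair, and proceed once localization agrees or independent evidence identifies the faithful construct. In the manuscript, we should then report the number as the percentage of BiFC signal overlapping mitochondria under these expression conditions.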